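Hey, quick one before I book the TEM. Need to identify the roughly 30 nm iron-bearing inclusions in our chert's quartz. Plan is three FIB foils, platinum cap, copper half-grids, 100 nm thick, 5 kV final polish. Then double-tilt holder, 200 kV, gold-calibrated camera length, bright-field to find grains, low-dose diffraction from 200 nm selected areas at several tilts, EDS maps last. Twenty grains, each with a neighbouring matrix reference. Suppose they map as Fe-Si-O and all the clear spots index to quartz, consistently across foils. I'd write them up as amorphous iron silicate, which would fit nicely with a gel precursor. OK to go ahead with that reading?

Let's sketch what the beam passes through. A 200 nm selected area in a 100 nm foil contains roughly three million cubic nanometres, and a 30 nm grain makes up roughly half a percent of that. A crystal that small could give visible spots when favourably oriented, but at low dose and a few tilts we could easily miss them beside the quartz. Quartz-only patterns are therefore plausible whether the grain is crystalline or amorphous, and all twenty grains share that limitation.

The chemistry has a similar problem. Even through the centre of a grain, we cross roughly 70 nm of quartz, so buried hematite or magnetite would also map as Fe-Si-O. The neighbouring reference helps, but we would be subtracting two large silicon signals, and small differences in thickness or channelling could mimic or hide the grain's contribution.

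Could we also create amorphous material ourselves? The platinum cap and 5 kV polish should confine most ion damage to a thin surface layer, and mapping last protects the diffraction data. Those steps are sensible, although hydrous iron silicates such as greenalite damage readily, so any smaller probe must stay at low dose. Copper and platinum peaks won't obscure the main iron line, and the gold calibration is fine, though it cannot reveal missing spots.

Book the TEM, but I'm confident that reading would risk mistaking a nanocrystal for gel-derived silicate. We should make two changes. First, thin some areas until grains span nearly the whole foil, so we can measure Fe:Si with little quartz overlap. Second, use low-dose nanobeam diffraction on those grains at several tilts before EDS, checking the earliest frames for fading spots. A diffuse halo specific to the grain from the first exposure, with silicon beyond the quartz contribution, would support amorphous iron silicate. Otherwise, we report unidentified iron-bearing inclusions and leave the precursor open.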